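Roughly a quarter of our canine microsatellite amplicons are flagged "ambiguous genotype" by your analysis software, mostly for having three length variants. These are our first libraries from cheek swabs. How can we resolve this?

My best bet is PCR stutter being counted as a third allele, especially if these are dinucleotide repeats. Sort the flags by locus and by dog, then inspect the read-length histograms for a dozen of them.

If the extra variant is weaker and one repeat below a strong allele, it is probably stutter. Estimate its usual ratio at each locus from clear homozygotes and, if the settings allow, filter at about the mean plus three standard deviations. Longer alleles stutter more, so check that known heterozygotes with adjacent alleles still call correctly. If stutter is too heavy to filter, compare two or three polymerases on those homozygotes, since higher fidelity need not mean less slippage, and reset the filters if you switch.

If flags cluster in particular dogs across many loci, repeat the PCR in duplicate. Extra alleles that change suggest too little canine DNA, since much of a swab's yield can be bacterial, so use more template and fewer cycles. Reproducible extras suggest a second dog's DNA. Reswab after an hour away from food, shared toys and other dogs, rubbing for 20 to 30 seconds and air-drying the swab. If those alleles also appear in your blanks, replace the reagents first.

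A locus with three strong variants in many dogs may be amplifying a second genomic site, and is best redesigned or dropped. For anything unresolved, compare with blood DNA or capillary typing, and send support the histograms, software version and settings.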